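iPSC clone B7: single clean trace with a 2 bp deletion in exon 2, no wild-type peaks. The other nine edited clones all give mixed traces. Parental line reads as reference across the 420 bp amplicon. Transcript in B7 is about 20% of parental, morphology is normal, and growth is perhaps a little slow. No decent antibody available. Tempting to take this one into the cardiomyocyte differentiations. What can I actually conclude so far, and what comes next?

You can conclude that B7 has at least one frameshift allele and no wild-type allele that amplifies. It may be homozygous, but the same trace would come from a larger deletion or insertion hiding the second allele, or from copy-neutral loss of heterozygosity. The reduced transcript fits nonsense-mediated decay in any of these cases and doesn't prove the protein is gone.

Start with copy-number ddPCR or qPCR within the amplicon, avoiding the edit, against the parental line. One copy indicates a deletion. Also run a 5 to 10 kb PCR with long-read sequencing to catch insertions and map breakpoints, and type flanking SNPs that are heterozygous in the parent. Two copies, with both haplotypes carrying the edit, settle it. A small deletion confined to the gene is still usable, but I'd drop B7 if the loss extends into its neighbors.

Before differentiating, bank it, test for mycoplasma and get a SNP array, particularly given the slower growth. Check for in-frame exon 2 skipping by RT-PCR, ideally in cardiomyocytes. Targeted mass spectrometry can stand in for an antibody.

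A pilot differentiation meanwhile is reasonable. Run the nine mixed traces through ICE or DECODR too, as some may carry two different frameshifts, and you'll want two or three independent knockouts alongside an unedited sibling clone.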